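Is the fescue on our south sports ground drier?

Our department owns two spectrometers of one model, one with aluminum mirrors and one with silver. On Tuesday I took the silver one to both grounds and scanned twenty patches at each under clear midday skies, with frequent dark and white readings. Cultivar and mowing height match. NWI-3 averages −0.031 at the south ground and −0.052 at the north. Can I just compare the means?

Yes, you can. An instrument offset becomes a concern when the values being compared come through different mirrors or gratings, because a white panel may leave a bias at 970 nm. You carried one unit to both grounds on the same day, so the other spectrometer has no bearing on these data.

Calculate south minus north, which is 0.021, and give it a Welch confidence interval using patches as replicates. If the interval excludes zero, the less negative index indicates less canopy water at the south ground that Tuesday.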